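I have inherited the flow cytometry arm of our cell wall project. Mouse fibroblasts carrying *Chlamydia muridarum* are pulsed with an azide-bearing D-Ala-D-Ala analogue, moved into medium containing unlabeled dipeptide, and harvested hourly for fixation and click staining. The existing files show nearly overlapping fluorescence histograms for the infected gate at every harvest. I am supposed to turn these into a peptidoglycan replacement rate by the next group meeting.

What catches my eye is that wall synthesis continued throughout the chase. Retained probe could still be feeding it, since unlabeled dipeptide may compete poorly. Each cytometer event sums a whole infected cell, so balanced incorporation and loss would give overlapping histograms even with fast turnover. These files cannot supply the rate.

I need a blocked chase. I will try 125 µM MP265, first checking that it abolishes labeling when given with probe, because the evidence comes from *C. trachomatis*. Inhibitor, vehicle and competitor samples will be fixed at 0, 5, 15, 30, 45 and 60 minutes, then hourly. The drug must stay present during harvesting, or relabeling could restart.

Extra wells will go into drug-free, probe-free medium after an hour, for fixation 30 and 60 minutes later. A histogram that shifts back up would reveal a reservoir.

I will gate on a bacterial counterstain, check viability, and repeat with 75 µM A22. Fitting background-subtracted signal to A·exp(−kt) + C gives a half-life of ln(2)/k, which I will report as applying during synthesis arrest.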